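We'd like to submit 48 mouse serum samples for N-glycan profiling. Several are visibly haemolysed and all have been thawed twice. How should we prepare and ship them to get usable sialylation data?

Two thaws rarely harm serum N-glycans, so your samples should be usable. Haemolysis matters more because it can skew profiles.

1. Confirm the volume with the facility, typically 10 to 20 µl. Request a method that preserves sialic acids and distinguishes Neu5Gc, which dominates in mice, from Neu5Ac. Mention O-acetylation if it matters to you.
2. Send existing tubes if possible. Otherwise, thaw once on ice, spin at 10,000 g for five minutes and aliquot into screw-cap tubes. Avoid acid and heat, which strip sialic acids.
3. Record haemolysis grades, request randomised processing and analyse with and without the worst samples.
4. Store at −80°C and ship overnight early in the week, with three days' worth of dry ice.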